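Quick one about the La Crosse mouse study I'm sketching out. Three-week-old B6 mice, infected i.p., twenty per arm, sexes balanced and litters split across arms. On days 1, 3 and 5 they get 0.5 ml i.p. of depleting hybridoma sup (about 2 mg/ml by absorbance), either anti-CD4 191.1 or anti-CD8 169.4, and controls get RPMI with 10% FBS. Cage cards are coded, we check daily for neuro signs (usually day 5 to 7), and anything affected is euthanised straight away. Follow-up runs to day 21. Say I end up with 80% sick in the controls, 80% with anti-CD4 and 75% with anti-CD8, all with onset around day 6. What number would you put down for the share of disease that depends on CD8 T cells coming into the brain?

I'd put down about zero, reported as no detectable CD8 contribution. Your 80% versus 75% is sixteen mice versus fifteen, with the same onset. Taken literally that is about 6% of disease, but it rests on one animal. The rough 95% interval on the difference is 25 percentage points either way, so you could miss a modest contribution, though a dominant one would be hard to reconcile with those numbers.

I did wonder whether antibody given i.p. would miss T cells in the brain, since little IgG crosses an intact blood-brain barrier. For that to hide an effect, the cells would need to be there before treatment. A naive three-week-old has very few brain T cells, and virus-specific effectors take several days to expand in lymphoid tissue before travelling through the blood. Dosing on days 1, 3 and 5 catches them in those accessible places and covers the period up to onset, so the antibody doesn't need to get into the brain.

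When you write up the dose, don't call the 2 mg/ml antibody, because absorbance of a serum-containing sup mostly measures serum protein. Ordinary sup would supply very roughly 5–25 µg per injection, which is still a plausible depleting dose when repeated in a 10 g mouse. A routine blood stain will document that.

The result would fit La Crosse damaging weanling neurons directly, with disease arriving on schedule without needing CD8 cells.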